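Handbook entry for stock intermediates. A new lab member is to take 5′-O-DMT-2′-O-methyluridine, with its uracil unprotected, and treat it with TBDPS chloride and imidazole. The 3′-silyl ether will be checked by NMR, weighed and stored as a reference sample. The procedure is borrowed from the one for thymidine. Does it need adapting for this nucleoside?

Very low yields and polar material arise when this unprotected uridine undergoes 5′-oxidation and CBr₄/PPh₃ olefination, which calls for the N3-benzoyl route. This job is only a 3′-silylation, so the usual procedure applies.

1. Leave the base unprotected, because silylation works well that way.
2. Stir with TBDPS chloride and imidazole in dry DMF, since water consumes the reagent.
3. Follow by TLC and work up without acid, to preserve the DMT.
4. Purify, confirm the product by NMR to verify the reference, and put it into storage.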